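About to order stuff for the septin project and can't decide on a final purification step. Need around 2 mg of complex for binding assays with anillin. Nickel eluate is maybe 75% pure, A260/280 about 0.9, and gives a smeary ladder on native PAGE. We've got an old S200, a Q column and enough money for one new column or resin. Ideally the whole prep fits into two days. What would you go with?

I'd buy Strep-Tactin XT resin and put a Strep tag on a different subunit from the His tag. Your smeary ladder probably reflects a mixture of subcomplexes and oligomers, and selecting for two subunits removes many incomplete assemblies along with the contaminants. For human hexamers, His on the SEPT2 N terminus and Strep on the SEPT7 C terminus is an established arrangement. It costs one round of cloning, and 2 to 5 mL of resin should be ample.

On day one, lyse with nuclease and run nickel in 50 mM Tris pH 8, 300 mM KCl and 5 mM magnesium chloride, with 10 µM GDP. Load the eluate straight onto the Strep resin, wash with about ten column volumes and elute with 50 mM biotin. Dialyse overnight into the same salt with 1 mM DTT. On day two, spin, check subunit stoichiometry by SDS-PAGE and freeze aliquots. Keep the salt high until the assay, because septins polymerise as it drops.

If recloning is unattractive, try your Q column before spending anything. Dilute to about 150 mM KCl just before loading and run a gradient to 600 mM over 20 column volumes, followed by a 1 M strip. This removes nucleic acid well and often separates subcomplexes. Superose 6 Increase is the better purchase if your subunits are already stoichiometric and aggregates are the main problem. Septin rods run near the void of an S200, so yours is mainly useful for removing smaller species.

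Don't chase an A260/280 of 0.6, since bound guanine nucleotide raises the ratio and may explain much of your 0.9. If it falls after nuclease and Q, the excess was nucleic acid. Native gels can also mislead, because their low salt encourages assembly, so judge the product by mass photometry or negative stain if you can. Before adding anillin, spin both proteins separately in assay buffer, so that you don't mistake septin filaments or aggregates for binding.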